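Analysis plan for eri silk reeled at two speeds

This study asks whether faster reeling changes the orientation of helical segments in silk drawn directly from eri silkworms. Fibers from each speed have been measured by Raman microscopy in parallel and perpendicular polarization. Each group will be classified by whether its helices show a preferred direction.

Classification will rest on four bands: 1658, 1266, 1241 and 1416 cm⁻¹. For each, jointly fitted heights will give P = (I∥ − I⊥)/(I∥ + I⊥). Amide I is insufficient because coexisting, aligned α- and 3₁-helices can offset one another there. As evidence for this is sparse, we will check each group. Clear anisotropy at 1266 and 1416 cm⁻¹ will count as orientation even with none at 1658. The 1241 band includes β-sheet and is supporting evidence only. A random classification requires all four values near zero with narrow uncertainties.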